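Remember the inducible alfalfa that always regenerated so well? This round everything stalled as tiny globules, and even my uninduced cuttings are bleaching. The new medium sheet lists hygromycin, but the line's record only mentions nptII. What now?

Hygromycin is almost certainly the culprit. nptII protects against kanamycin but not hygromycin, which explains why the uninduced cuttings are bleaching too.

- Move everything still alive to hygromycin-free medium today, greenest cuttings first, and safeguard any unexposed stock.
- Allow two to three weeks for recovery, but restart induction from healthy leaves, as the globules may not resume.
- Correct the sheet and check it for other changes. An established line needs no selection, though 25 to 50 mg/L kanamycin is typical if you want it.

To confirm, compare healthy explants with and without hygromycin. If both fail, remake the medium from the old recipe with fresh stocks. PCR for nptII and hpt will settle any doubt about the record.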